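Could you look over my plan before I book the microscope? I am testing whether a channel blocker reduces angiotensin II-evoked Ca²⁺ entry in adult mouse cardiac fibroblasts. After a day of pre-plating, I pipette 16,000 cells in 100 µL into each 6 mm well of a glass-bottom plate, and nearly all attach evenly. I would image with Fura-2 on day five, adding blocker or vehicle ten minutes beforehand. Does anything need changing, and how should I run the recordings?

Your plan can go ahead. The usual worry with these cells arises when they grow sparsely on glass for several days, become myofibroblast-like and lose measurable entry. Your wells have an area of about 28 mm², so 16,000 cells give over 500 cells/mm². That is comfortably above the rough working target of 300, and ordinary whole-well seeding is right. Ten minutes of drug exposure will not create a growth difference either.

1. Seed as you described, assigning wells from every heart to both blocker and vehicle.
2. Replace serum with 0.01% bovine serum albumin at least 24 hours before recording.
3. Load Fura-2 AM by your usual procedure, wash, and allow time for de-esterification.
4. Apply blocker or an equal concentration of solvent for ten minutes, and keep it in all subsequent solutions. Check separately that the compound does not fluoresce at your wavelengths.
5. Draw a small region within each cell so that touching neighbors do not mix their signals. Obtain background readings from an unloaded well.
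6. Switch to Ca²⁺-free solution and collect a short, stable baseline of the 340/380 ratio.
7. Add 100 nM angiotensin II and let the brief release peak subside.
8. Restore 2 mM Ca²⁺ with the agonist still present. Run a vehicle well first to confirm the expected smaller, sustained rise.
9. Include wells that undergo the same solution changes without agonist, to show how much of the rise comes from Ca²⁺ removal and readdition alone.
10. Subtract background, calculate ratios, and measure release and entry from their respective preceding baselines. Average by well and then by heart, and compare treatments as pairs within hearts.

Reduced entry with unchanged release supports an effect on influx. If release falls too, the compound may be acting on the receptor pathway or the stores.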